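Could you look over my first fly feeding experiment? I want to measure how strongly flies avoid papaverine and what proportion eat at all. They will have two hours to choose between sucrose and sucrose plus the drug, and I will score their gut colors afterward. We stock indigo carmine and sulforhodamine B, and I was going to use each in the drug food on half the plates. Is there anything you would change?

Yes, drop the swap. On every test plate, add sulforhodamine B (0.5 mg/mL) to the papaverine food and indigo carmine (0.25 mg/mL) to the plain sucrose, alternating only their positions. Papaverine has been seen to make indigo carmine less visible with time, though by how much is unknown. With the drug in blue, flies that ate it can look unfed, or purely red if they sampled both foods. You would overstate avoidance and understate the proportion feeding. Since fixed colors leave dye preference uncanceled, measure that on separate plates of red versus blue sucrose.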